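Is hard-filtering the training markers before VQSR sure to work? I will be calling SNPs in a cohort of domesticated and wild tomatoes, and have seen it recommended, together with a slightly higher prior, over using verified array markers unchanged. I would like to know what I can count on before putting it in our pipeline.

Yes, it improves agreement with a high-coverage, hard-filtered benchmark in tomato, beating both unchanged markers and plain hard filtering on SNPs where they disagree. That is established for one chromosome region at least, though it doesn't guarantee better clustering from your entire callset.

Verified markers can still be poorly called in your data, so strip out those with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your joint calls. Train on the remainder with a 95% prior and apply the model to the raw calls. For your cohort, make this the default.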